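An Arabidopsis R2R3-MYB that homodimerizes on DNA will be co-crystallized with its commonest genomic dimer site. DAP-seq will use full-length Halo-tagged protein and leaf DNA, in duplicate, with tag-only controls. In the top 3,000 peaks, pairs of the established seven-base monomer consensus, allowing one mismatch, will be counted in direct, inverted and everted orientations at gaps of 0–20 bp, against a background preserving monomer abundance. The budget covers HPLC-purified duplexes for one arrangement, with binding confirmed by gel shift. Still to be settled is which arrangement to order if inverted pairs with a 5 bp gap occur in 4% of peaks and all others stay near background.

Four percent of 3,000 peaks is 120 sites, and the first consideration is whether chance could supply them. A specific seven-base sequence with one mismatch allowed occurs about once in 750 positions, so a partner at one fixed gap and orientation should be uncommon. Degeneracy and base composition raise that rate, but the background preserves monomer abundance. A lone excess among 63 arrangements is therefore probably real.

Technical explanations are also weak. Duplicates and tag-only controls address irreproducible peaks and bead binding, while Halo is monomeric and unlikely to impose a geometry. Leaf DNA retains methylation that may mask some sites, but that is a reasonable part of defining genomic preference.

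The harder matter is whether the best arrangement counted is the commonest one bound. The candidate leaves 96% of the strongest peaks without an enriched pair, for a protein known to dimerize on DNA. These could be monomer sites. However, the search assumes that a dimer reads two intact, separate copies of the monomer consensus. Closely packed MYB domains can occupy different faces of the helix, sharing bases or altering each other's preferences at the junction. Overlapping sites fall below the zero-gap limit, and a half-site changed at two positions fails the mismatch rule. A dominant composite site could thus be scored as a monomer or missed entirely. A gel shift would not reveal the mistake, since a genuine minority site would also bind two subunits.

The order will therefore follow one additional analysis of the same peaks: de novo motif discovery at widths sufficient for a dimer, including alignment of the flanks around single consensus matches to expose overlapping or altered partners. This requires no reagents. The duplexes will carry whichever two-part site is most frequent and centred on peak summits, which will be the inverted pair with a 5 bp gap only if nothing commoner emerges. Confidence is high that this pair is bound, but low that the count alone establishes it as commonest.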